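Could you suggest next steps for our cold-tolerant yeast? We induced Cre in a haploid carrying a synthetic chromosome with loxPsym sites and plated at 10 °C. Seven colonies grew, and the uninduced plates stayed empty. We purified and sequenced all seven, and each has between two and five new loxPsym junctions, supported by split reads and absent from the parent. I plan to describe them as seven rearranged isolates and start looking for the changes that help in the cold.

Your description is right, and you can start mapping. Such a claim is doubtful when it rests only on empty uninduced plates, because cells that escape recombination can dominate the survivors of an induced culture. You have read new junctions directly in every isolate, so that question is settled.

First, retest the seven beside the parent at 10 °C to establish a growth difference that you can score reliably. Compare their junction lists and give priority to any change shared by isolates that arose independently.

Next, backcross the strongest isolates to wild type, dissect tetrads, and score the spores in the cold. Use PCR tags that distinguish synthetic from native DNA to find which regions travel with tolerance. Primers across your new junctions will let you follow individual events.

Then rebuild each leading change in the parent and repeat the growth assay. Measure expression of the neighboring genes as well, since an inversion can suppress an intact gene by separating it from its 3′ untranslated region. Call a change causal once rebuilding it reproduces the improved growth.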